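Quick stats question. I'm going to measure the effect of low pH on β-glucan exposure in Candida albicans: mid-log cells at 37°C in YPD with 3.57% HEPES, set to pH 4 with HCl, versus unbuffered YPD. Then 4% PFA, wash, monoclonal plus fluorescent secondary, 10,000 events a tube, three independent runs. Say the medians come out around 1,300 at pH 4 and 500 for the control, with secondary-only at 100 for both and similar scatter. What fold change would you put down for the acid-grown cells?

I'd first take off the background, since the secondary-only signal contributes to both medians. That leaves 1,200 for the acid-grown cells and 400 for the control. The raw ratio of 2.6 would understate the change in specific staining.

If that comparison later proved misleading despite clean controls, where would I look? The secondary-only tubes cover autofluorescence and nonspecific secondary binding, and similar scatter argues against larger cells or clumps. Neither can see differences in the medium. The acid culture contains about 150 mM HEPES and the control has none, so I have to ask whether that could account for the signal. It is a modest osmotic load for Candida, and HEPES is not a nutrient or a wall-damaging agent. It would need to triple exposure on its own to explain the result, which seems unlikely beside a drop of about two pH units. Unbuffered YPD may also acidify a little by mid-log, but that would tend to narrow the difference. A HEPES-containing culture at the control's pH would tighten the attribution without changing this calculation.

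I also wonder whether hydrochloric acid does something peculiar. It adds chloride on the order of tens of millimolar, which Candida readily tolerates, and pH 4 at 37°C is far too mild to strip the wall chemically. Organic acids such as lactate and acetate can have additional effects, but that matters when extrapolating to the body. For testing pH itself, HCl is a sensible choice.

I'd put down a 3.0-fold increase in background-corrected β-glucan staining relative to unbuffered YPD, from (1,300 − 100)/(500 − 100). I'd calculate that ratio within each run and report the geometric mean and spread of the three, testing the log ratios with n = 3.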